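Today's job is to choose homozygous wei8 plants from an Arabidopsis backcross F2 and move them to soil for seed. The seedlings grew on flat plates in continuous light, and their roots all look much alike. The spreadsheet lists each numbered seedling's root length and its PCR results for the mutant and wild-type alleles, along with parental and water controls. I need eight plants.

Do the similar roots matter? They would if I were identifying mutants by appearance, since wei8 can look normal when grown this way. I would then want upright plates, with three days dark and four days light, to bring out the defects. But every seedling already has a PCR genotype, which does not depend on orientation or lighting. I will check the PCR controls, choose eight healthy plants showing only the mutant allele, and label and transplant them as usual. There is no reason to regrow anything.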